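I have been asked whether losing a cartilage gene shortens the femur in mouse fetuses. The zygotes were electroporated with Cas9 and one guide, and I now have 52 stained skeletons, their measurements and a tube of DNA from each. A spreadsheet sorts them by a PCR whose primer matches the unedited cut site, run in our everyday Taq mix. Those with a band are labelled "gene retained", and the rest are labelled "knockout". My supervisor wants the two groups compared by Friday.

Taq at 1.5 mM MgCl₂ can extend a wild-type primer on alleles carrying one-base indels or even three-base deletions. My "retained" group could therefore contain knockouts, shrinking any femur difference. The genotypes need settling before the statistics.

I'll amplify 400–500 bp around the cut normally, setting aside blanks as possible failures or large deletions. For the nested reaction, I need a 20-base protospacer primer ending just before the PAM or on its first base, plus a Tm-matched partner 150–200 bp downstream.

What matters most is testing both temperature and magnesium on wild type and sequenced mutants, including one-base indels. Labs disagree about whether heat alone suffices, so my controls must decide.

For temperature, I'll run a gradient in ordinary mix, covering 62–65 °C and Tm +4 °C, with 16–30 cycles.

For magnesium, I'll add 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 or 1.5 mM MgCl₂ to 10 mM Tris pH 8.3, 50 mM KCl and 200 µM dNTPs. Each 25 µl gets 0.2–0.5 U Taq and 0.5–1 ng first product. Carryover stays fixed, as do dNTPs, which bind magnesium. After 1 minute at 95 °C come 40–45 cycles of 95 °C for 15 seconds, annealing near or above Tm for 10 seconds and 72 °C for 40 seconds.

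I'll work just above where wild type vanishes, probably around 0.8–1.0 mM, requiring three positive repeats with blank mutants. A mismatch-discriminating Taq is my fallback. Diluting wild type into mutant DNA will show whether I can detect roughly 1%, which matters for mosaics.

Then every fetus gets standard and selective reactions beside wild-type controls. Those with an outer product but no selective band go for sequencing, since in-frame alleles may function. Indels missing the five bases before the PAM can still look unedited, which I'll state when I compare the femurs.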